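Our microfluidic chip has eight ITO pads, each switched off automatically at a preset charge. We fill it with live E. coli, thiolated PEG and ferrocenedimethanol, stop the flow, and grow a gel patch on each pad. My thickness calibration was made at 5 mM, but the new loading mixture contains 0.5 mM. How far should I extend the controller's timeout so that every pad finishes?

Extending the timeout until the counter reaches its target is the usual fix, but it can leave pads almost bare. Bacteria probably turn oxidized mediator back into its reduced form, so the counter includes charge that never crosslinks PEG. Below roughly 2 mM, oxidant delivery seems barely to exceed this loss.

Restore 5 mM and apply +0.8 V. Since the threshold may differ on your chip, measure rinsed patch thickness against charge separately at any concentration you hope to use. Set charge cutoffs only where longer runs clearly produce thicker patches.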